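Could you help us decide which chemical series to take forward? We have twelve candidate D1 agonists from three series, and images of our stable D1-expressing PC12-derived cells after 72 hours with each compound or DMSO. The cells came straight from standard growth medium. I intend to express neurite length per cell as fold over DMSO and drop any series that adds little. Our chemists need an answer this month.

Repeat the assay before dropping anything. Even stable D1 lines sprout unprompted, apparently responding to dopamine they release, so an inflated DMSO denominator can make good agonists look inactive.

Expand and seed fresh cells under 10 µM haloperidol. A day after seeding, wash out this antagonist completely, then test compounds with 10 µM reserpine present throughout to deplete dopamine. Score each as length per cell above reserpine plus DMSO, using 10 µM SKF81297 to confirm responsiveness.

This identifies active series. Ranking their potencies would require further validation of these conditions.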